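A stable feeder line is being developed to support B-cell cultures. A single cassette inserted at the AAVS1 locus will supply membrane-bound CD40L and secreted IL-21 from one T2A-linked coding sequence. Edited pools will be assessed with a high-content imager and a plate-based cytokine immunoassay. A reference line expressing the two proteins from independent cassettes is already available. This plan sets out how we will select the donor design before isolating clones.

The primary donor will encode CD40L ahead of T2A and IL-21. CD40L will retain its signal anchor, with no added signal peptide or stop codon. IL-21 will carry its own signal peptide and terminate the frame.

Placing CD40L last would preserve its native extracellular end, but a type II protein translated after a secreted partner risks near-total loss of display despite normal secretion. Genomic integration does not remove that risk, because the proteins still share a reading frame. As this expectation is extrapolated from 4-1BBL and IL-12, a reversed donor will also be tested.

The first selection measure will be the fraction of live, unpermeabilized cells with surface CD40L staining, using parental cells to set the threshold. Permeabilized staining will not count, since it also detects protein trapped inside. IL-21 will be measured in medium from matched cell numbers and collection times. Both pools will be compared with the reference line, and loss of either product will disqualify a donor.

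Passing pools will proceed to B-cell co-culture. Weak stimulation will prompt an immunoblot for uncleaved fusion protein before any decision to discard them.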